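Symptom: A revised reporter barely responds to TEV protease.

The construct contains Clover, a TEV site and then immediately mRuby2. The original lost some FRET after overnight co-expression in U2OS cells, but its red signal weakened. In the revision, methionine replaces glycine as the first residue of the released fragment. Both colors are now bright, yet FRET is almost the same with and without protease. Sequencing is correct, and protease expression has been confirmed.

Likely cause: The original was already being cut slowly, probably because folded mRuby2 limits access. Overnight expression can leave most of such a substrate intact. Methionine after the cut, at P1′, is acceptable in purified digests, but here its extra penalty can almost stop cleavage. The red signal probably recovered because little acceptor is being released.

Diagnosis: Determine single-cell FRET efficiency E for both versions, with corrections for bleed-through and direct excitation of mRuby2. For each, compute R = E(with protease)/E(without protease), and read 1 − R as the approximate cleaved fraction. Treat substantial residual FRET as intact reporter unless you have evidence otherwise.

Next, titrate protease plasmid against the original. Wide scatter and an R that drops with each increase show that it has not reached a plateau. Assuming first-order cleavage, a variant cut f times as fast leaves R^f. With f of very roughly one tenth, a mostly uncut original becomes a revision that loses only a few percent of its FRET.

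Remedy: Restore glycine, and insert a charged spacer about ten residues long, such as a FLAG epitope, after the site and ahead of mRuby2. Restoring glycine alone only returns you to a poor substrate. Adding the spacer can make cleavage nearly complete and also keep the released acceptor from disappearing.

Verification: Transfect all designs with an equal, subsaturating amount of protease plasmid, since excess enzyme can make unequal substrates look alike. Monitor the calibrated donor-to-acceptor ratio. If it exceeds one after cleavage, test for acceptor degradation with a proteasome inhibitor. A design passes when modest protease yields R near zero, tight agreement among cells and a ratio near one.

Limits: Support comes from a narrow set of reporters, so repeat these checks for each fluorophore pair and cell line. Proteasomal loss is provisional, the contributions of spacer charge and length are unresolved, and methionine has not been tested alongside the spacer.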